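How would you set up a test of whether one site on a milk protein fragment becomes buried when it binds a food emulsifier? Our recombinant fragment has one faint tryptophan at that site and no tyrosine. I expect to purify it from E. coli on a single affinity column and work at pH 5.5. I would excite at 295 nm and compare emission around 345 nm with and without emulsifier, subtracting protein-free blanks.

Add a fragment with the tryptophan replaced, purified in the same way. Measure it beside the original and the blanks, keeping concentration, pH, emulsifier and instrument settings equal.

The precedent is the BLUF domain of the photoreceptor AppA, whose tryptophan-free form emits substantially at your wavelengths. Ionized tyrosine probably explains that, though a tryptophan-containing impurity could too. Your acidic buffer and lack of tyrosine offer no protection against an impurity. If one were present, you could mistake its response to emulsifier for burial of your faint residue, and protein-free blanks would look fine.

If the replacement fragment's signal above the blank is insignificant beside the original's, carry on with your analysis. If it is appreciable, add a second purification step. When that clears it, put both fragments through that step and compare them again.

Should the emission resist cleanup, express the fragment with 7-azatryptophan at your site, and collect 380 nm emission using 310 nm excitation. Make sure the unlabelled fragment gives no band there and the labelled one still binds, then use the label to judge burial.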